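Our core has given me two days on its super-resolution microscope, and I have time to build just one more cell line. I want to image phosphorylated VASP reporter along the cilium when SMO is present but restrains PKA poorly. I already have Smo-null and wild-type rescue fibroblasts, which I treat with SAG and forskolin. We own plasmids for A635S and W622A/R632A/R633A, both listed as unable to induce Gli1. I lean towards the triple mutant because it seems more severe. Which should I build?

Build A635S. Its added serine is intended to let PKA phosphorylate the pseudosubstrate and then let go, and it should leave more reporter phosphorylation than wild type, if perhaps less than null. The triple mutant can hold the signal down despite its transcriptional failure, so you might spend both days imaging cilia that look like wild type. A Gli1 annotation cannot settle this choice, as each property requires its own measurement. Results elsewhere have been inconsistent, so check your three lines by ordinary confocal staining and Gli1 qPCR before your booking.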